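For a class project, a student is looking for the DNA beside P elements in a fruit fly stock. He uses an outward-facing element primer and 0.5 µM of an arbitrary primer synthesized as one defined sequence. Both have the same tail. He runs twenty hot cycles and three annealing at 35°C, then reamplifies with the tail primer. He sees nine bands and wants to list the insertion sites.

A junction needs one arbitrary priming event, whereas background needs two.

**1. When does that make bands trustworthy?**

It does so when such events are rare, as expected when a highly degenerate primer gets few permissive cycles. Counting sites then exaggerates background.

**2. Does that apply here?**

No. His primer is a single sequence at full concentration, so at 35°C it can prime readily at many partial matches. Ordinary suspicion is justified.

**3. What should he do?**

He should reamplify with a nested element primer as usual, sequence the products and list only those crossing the element's end.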